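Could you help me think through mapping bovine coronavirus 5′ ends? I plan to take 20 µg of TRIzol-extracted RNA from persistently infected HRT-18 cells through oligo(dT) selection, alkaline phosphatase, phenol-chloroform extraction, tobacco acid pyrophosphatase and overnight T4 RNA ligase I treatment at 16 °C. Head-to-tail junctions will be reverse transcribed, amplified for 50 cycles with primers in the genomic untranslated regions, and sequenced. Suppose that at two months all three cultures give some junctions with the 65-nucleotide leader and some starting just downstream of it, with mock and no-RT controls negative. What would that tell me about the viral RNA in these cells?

T4 RNA ligase needs a 5′ monophosphate. Phosphatase removes that from broken or uncapped RNA, and pyrophosphatase then exposes a fresh one on capped molecules. Together with oligo(dT) selection, this favours capped, polyadenylated RNA, and each junction records where a molecule began.

Could the shorter ends simply be breakage? Chemical hydrolysis and common contaminating RNases leave 5′ hydroxyls, which cannot ligate, and earlier phosphorylated cuts are largely removed by the phosphatase. Random damage would also scatter the starts, whereas yours would cluster just beyond the leader in three cultures.

The result would therefore indicate that, at two months, these cells contain both ordinary leader-bearing viral RNA and a leaderless, probably capped form carrying the genomic 5′ untranslated sequence. Omitting pyrophosphatase from one aliquot would directly check the cap assignment. After 50 cycles, junction counts will not give their relative abundance, and reading only the ends cannot tell you whether the leaderless molecules are full length or able to replicate.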